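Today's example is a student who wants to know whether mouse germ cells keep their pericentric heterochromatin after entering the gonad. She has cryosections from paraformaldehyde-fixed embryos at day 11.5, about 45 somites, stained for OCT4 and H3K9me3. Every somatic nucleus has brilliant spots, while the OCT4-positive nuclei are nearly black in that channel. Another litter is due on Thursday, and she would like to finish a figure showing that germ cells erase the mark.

Before she writes that legend, she needs to fix her sections more. With routine fixation, germ cells at this age can look empty when H3K9me3 is only somewhat reduced. Those brilliant neighbours cannot vouch for the result, because they stain normally even when the germ cells fail. You might suspect overfixation and reach for antigen retrieval, but extra fixation is what preserves the signal. Epitope availability may be the reason, although that is unproven.

So on Thursday she fixes tissue for three hours in ice-cold 4% paraformaldehyde and prepares cryosections, since this mark is unreliable in paraffin. She thaws the slides and washes off the embedding medium with PBS. Now comes the step to underline. She post-fixes on the slide for 30 minutes at 37 °C, reasonably in 4% paraformaldehyde again. A companion slide gets ten minutes at room temperature, which is too little and so reveals any dependence on fixation. She rinses in PBS, skips heat retrieval, and blocks for 30 minutes at room temperature in PBS with 2% BSA and 5% donkey serum. Both primary antibodies go on overnight at 4 °C, followed by the usual secondaries and DAPI.

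The evidence from sections is limited and qualitative, so she also keeps fresh gonadal regions for nuclear spreads. She pools them, dissociates them in a trypsin-like enzyme for six minutes at 37 °C, and washes in PBS with 5% serum. The cells dry slowly on slides covered with 1% paraformaldehyde and 0.15% Triton X-100 at pH 9.2, and are then stained.

With identical imaging settings, she compares mean intensity between cell types, across whole nuclei and within above-background regions matching dense DAPI. Fainter DAPI spots prove no loss, since germ cell pericentromeres cluster less. She should expect the mark to be retained, and may write "erased" only if both post-fixed sections and spreads show it gone.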